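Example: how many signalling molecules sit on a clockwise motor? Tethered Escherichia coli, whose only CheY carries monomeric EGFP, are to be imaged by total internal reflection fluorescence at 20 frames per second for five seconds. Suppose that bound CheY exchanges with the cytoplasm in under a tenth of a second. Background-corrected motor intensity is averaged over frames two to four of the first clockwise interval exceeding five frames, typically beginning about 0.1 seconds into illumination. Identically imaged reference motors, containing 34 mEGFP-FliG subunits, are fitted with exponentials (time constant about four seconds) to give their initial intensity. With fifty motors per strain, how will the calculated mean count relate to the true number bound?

Your reference is extrapolated to zero illumination, whereas CheY is measured slightly later, so bleaching could cause an undercount. Frames two to four fall roughly 0.2 seconds into illumination. With a four-second time constant, even a permanently bound fluorophore would lose only about 5% by then. Rapid exchange reduces that loss further, because bound CheY is replaced from a cytoplasmic pool that lies mostly outside the strongest evanescent illumination and bleaches more slowly. A large error would require typical intervals to start a second or more into the recording.

Exchange does not itself hide molecules, since the intensity in each frame reports average occupancy however often individual molecules swap. Skipping the first frame and requiring more than five also keeps the measurement away from the switching transitions.

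CheY does sit slightly deeper in the cell than the FliG tag. An offset of roughly 10 nm could dim it by around 5 to 10%, which is another modest effect.

Your calculated mean, 34 times the ratio of CheY intensity to initial FliG intensity, should therefore be close to the true mean number bound during clockwise rotation. It may be low by roughly a tenth, with the different analysis methods contributing only a few percent.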